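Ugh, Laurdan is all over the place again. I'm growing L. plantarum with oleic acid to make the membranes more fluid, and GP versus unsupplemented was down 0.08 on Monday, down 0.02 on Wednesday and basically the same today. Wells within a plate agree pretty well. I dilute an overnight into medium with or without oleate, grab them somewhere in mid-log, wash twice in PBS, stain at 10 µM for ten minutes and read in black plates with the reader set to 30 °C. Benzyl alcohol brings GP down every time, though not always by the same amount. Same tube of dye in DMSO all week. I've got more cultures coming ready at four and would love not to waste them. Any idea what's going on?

My best bet is that "somewhere in mid-log" is moving between days. L. plantarum changes its fatty acids as the culture ages and acidifies, including converting oleate to its cyclopropane form, and oleate can shift the growth rate too. Your wells agree and benzyl alcohol always works, so the dye is probably fine.

Check your medium as well. Standard MRS contains Tween 80, an oleate source, which could leave you chasing a very small difference. Handling is the other suspect, since changes in temperature, cell density or time in PBS would also explain the variable benzyl alcohol response.

At four, I'd do this:

- Harvest both conditions at the same OD600, say 0.4, and again at about 0.8. If they're already past that, dilute into their own warm medium and allow two doublings.
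- Split each harvest in two before washing, and process the halves separately.
- Wash in PBS with 0.2% glucose at 30 °C, moving to fresh tubes to limit oleate carryover, and resuspend everything to OD 0.4.
- Stain for your usual ten minutes in the dark at 30 °C, with matched DMSO at 1% or less. Read in a prewarmed plate at a fixed time after harvest, then every two minutes for twenty minutes.
- Include benzyl alcohol at a fixed dose and time, plus unstained cells from each condition. Subtract their background at both wavelengths before calculating GP.

If the split halves agree but the gap changes with OD, it's growth stage, so fix your harvest OD and the age of the overnight. If the halves disagree, look at the washing, and if GP drifts, allow longer to equilibrate.

While you wait, compare this week's absolute GPs. If only the oleate cultures crept upwards, make fresh oleate, since an oxidising or precipitating stock would fit the fading effect. Should the gap stay small, try Tween-free medium for the overnight and both cultures, checking that the control still grows, and confirm incorporation by fatty acid GC.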